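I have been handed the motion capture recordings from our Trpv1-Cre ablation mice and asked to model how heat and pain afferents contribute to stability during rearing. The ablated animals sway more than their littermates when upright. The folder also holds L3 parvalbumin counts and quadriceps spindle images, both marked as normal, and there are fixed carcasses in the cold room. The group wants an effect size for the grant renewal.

A quick fit would credit all the extra sway to heat and pain afferents, even if these mice also lack position feedback from the trunk. Cre records a cell's history, and some proprioceptors destined for back muscles switch on Trpv1 as embryos.

The folder cannot settle this. The quadriceps receives a different subtype, and pooled loss equals subtype share times fraction killed. If half the back-type cells died, I would expect a dip of about 5% at L3, but about 30% in the mid-thorax.

So I need those carcasses first. In both genotypes, I will count parvalbumin/Runx3 cells per ganglion at T6-T9. I will stain erector spinae for VGLUT1 and neurofilament and tally innervated receptors as absolute numbers, since percentages overlook spindles that never developed. Then I will count VGLUT1 boutons on ChAT-labeled motor neurons, keeping the median and lateral columns apart.

If the trunk measures fall, my effect size describes a combined sensory loss. Whether losing these proprioceptors causes sway is unestablished, so I could not divide the effect between the two populations.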